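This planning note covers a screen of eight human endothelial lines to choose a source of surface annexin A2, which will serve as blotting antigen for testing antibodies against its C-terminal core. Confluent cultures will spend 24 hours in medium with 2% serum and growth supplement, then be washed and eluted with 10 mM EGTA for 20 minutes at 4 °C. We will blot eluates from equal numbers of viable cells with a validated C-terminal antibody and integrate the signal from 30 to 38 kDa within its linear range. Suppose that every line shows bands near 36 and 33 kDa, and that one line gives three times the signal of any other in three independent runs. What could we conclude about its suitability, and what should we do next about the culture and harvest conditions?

The obvious reading is that this line is the richest source. Unequal cell numbers, blot saturation and chance are poor explanations given your controls. Leakage from damaged cells could contribute, since counting viable cells does not exclude it, but leaked annexin A2 would still carry the core.

The 33 kDa band deserves more thought. Annexin A2 readily loses its N-terminal tail to proteases, including plasmin, whose generation it promotes, and serum supplies plasminogen. More surface annexin could therefore mean more cleavage. However, the remaining core still binds phospholipid through calcium, so EGTA should release it. Both bands carry the epitope of your validated antibody, and both fall inside your integration window. Clipping would matter for N-terminal antibodies, but it should not spoil this antigen or your ranking.

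Your eluate also reflects a balance between export and loss through shedding, internalization and degradation. The winner might retain more protein or release it more readily to EGTA, rather than make more. That limits claims about its biology, but recoverable core antigen is exactly what you need and what you measured.

Would changing the conditions help? Removing serum might reduce cleavage, but could also stress the cells and alter export. Longer or warmer elution risks detachment and contamination with other cellular proteins. Neither addresses a demonstrated problem, and either could change the ranking.

I would conclude that this line is the best of the eight for your purpose under these conditions. Expand it and keep the culture and harvest as written, treating both bands as usable antigen. I am fairly confident it will keep giving about three times the yield at comparable passages, although the screen does not establish that it has three times as much intact annexin A2 on its surface.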